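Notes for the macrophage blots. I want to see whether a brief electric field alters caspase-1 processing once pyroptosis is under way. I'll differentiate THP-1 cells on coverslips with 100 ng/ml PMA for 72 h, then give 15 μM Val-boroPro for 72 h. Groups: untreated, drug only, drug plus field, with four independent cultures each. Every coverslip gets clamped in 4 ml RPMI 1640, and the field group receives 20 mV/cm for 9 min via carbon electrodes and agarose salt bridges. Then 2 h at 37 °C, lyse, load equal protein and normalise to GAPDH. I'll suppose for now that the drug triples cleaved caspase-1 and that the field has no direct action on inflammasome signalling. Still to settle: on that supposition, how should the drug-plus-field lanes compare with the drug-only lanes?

Picturing myself as one of these macrophages, I've spent three days in Val-boroPro, and some neighbours have already lysed. I'm then lifted, clamped in fresh RPMI, perhaps cooled a little, and left for two hours. That could dislodge dying cells and wash away released caspase-1, but the drug-only coverslips get the same handling. With equal clamp times, it could shrink the drug's apparent effect without separating the two treated groups.

Could the field injure me, so that cell loss masquerades as protection? At 20 mV/cm, a cell roughly 20 μm wide sees about 40 μV, thousands of times less than electroporation requires. Heating over nine minutes is roughly a thousandth of a degree, and the salt bridges keep electrode products and pH changes away over so short a run. To alter the blot, the field would have to remove an appreciable share of the caspase-positive cells, and I see no plausible way for it to do so, even during recovery.

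On your supposition, I expect the drug-plus-field lanes to match the drug-only lanes, with a GAPDH-normalised ratio near one and both showing roughly three times the cleaved caspase-1 of untreated cells.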